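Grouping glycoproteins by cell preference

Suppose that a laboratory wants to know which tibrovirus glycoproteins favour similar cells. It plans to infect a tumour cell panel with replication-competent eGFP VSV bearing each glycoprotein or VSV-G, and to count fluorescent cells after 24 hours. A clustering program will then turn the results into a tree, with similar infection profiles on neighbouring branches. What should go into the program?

The input should be a complete matrix of percentages of positive cells, with every envelope tested on every line. Ratios to VSV-G distort the tree, because a small denominator inflates a whole row and lets that line dominate the distances. Removing such rows discards useful distinctions. RXF-393, for instance, resists VSV-G and at least one tibrovirus glycoprotein, but is efficiently infected through Bivens Arm virus G. Such contrasts are exactly what clustering needs. Retain each line that gives a strong signal with any envelope, and cluster the undivided percentages, treating VSV-G as one more profile.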